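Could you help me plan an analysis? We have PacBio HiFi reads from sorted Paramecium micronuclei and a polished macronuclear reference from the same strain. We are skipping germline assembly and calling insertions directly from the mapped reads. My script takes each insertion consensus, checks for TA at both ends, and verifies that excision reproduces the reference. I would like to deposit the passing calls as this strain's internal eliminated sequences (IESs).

Depositing those calls would probably omit IESs that sit almost side by side. However long the read, a mapper cannot anchor on a spacer of a few bases, so it merges the neighbours. Your script then excises retained bases along with them and rejects the call.

1. Save every failed consensus. Also build consensuses wherever clipped alignments accumulate without a passing call.
2. Inspect the reference there for two TAs, separated by anything from one base up to the spacing your mapper reliably resolves.
3. Locate that same TA, spacer and TA inside the germline segment, and divide it there.
4. Accept two IESs when each is TA-bounded, neither is shorter than your smallest confident IES, and excising both reproduces the reference exactly. Their lengths, counting one TA each, must total the net insertion.
5. Require individual reads across the spacer and both outer junctions, since AT-rich DNA offers chance matches. Flag competing solutions.

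The accuracy of this splitting is unmeasured, so sequence amplicons from a second DNA preparation for several sites before depositing.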